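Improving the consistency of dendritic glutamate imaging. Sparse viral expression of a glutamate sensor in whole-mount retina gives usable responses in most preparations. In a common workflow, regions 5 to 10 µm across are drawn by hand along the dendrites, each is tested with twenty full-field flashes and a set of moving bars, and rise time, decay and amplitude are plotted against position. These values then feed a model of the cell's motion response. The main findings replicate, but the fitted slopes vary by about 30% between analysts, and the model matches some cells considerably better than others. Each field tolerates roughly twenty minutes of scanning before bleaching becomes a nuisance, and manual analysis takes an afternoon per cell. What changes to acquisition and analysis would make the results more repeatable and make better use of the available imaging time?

I'd replace the hand-drawn regions first, since they are the likeliest source of disagreement between analysts. Script motion correction, background subtraction and a dendrite mask, then cluster neighboring pixels by response correlation. Regions of 5 to 10 µm can mix several inputs, blurring their kinetics and inflating their apparent receptive fields. Define regions on half the trials, measure on the rest, and apply a fixed reliability threshold. Fit one slope per cell against distance along the dendrite, with bootstrapped errors.

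Next, cut the flashes to five or ten, checking on existing data that the estimates hold. Spend the savings on mapping each region's receptive field with flashed bars or one-dimensional bar noise, using bars about 20 µm wide and a second orientation if time allows. Full-field flashes mix center and surround and can predict timing during motion poorly, which may explain the uneven model fits. Plot center width, orientation and surround against position too, since gradients in these could make the summed input directional even where flash kinetics match. Give the model each region's own spatial and temporal filters, and test it on withheld moving bars. Equalize one property at a time across regions to see which matter in your cells.

Scan small fields at 50 Hz or more, using line scans for fast rise times, at the lowest workable power. Allow about a minute for adaptation to the laser, then roughly two minutes for flashes, eight for mapping and six for interleaved bars. Repeat the flashes at the end to measure rundown, and randomize proximal and distal imaging order.

Before collecting more, have two analysts run the script on the same five cells. Any remaining disagreement identifies a choice that still needs a rule.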